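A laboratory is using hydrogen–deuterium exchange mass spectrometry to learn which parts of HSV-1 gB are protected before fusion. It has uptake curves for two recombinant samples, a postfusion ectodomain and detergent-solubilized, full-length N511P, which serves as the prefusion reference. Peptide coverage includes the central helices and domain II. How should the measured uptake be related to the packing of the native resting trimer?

Measured uptake averages over conformations, weighted by their populations, and a mutation shifts those populations toward whichever state it destabilizes least. Proline disfavors straight helices. Since gB's central helix is straight in both closed prefusion and postfusion trimers, the kinked, open primed intermediate should win. N511P therefore reports on primed gB.

Measure full-length wild type instead, extracted in DDM/CHS at pH 8, which leaves about 80% closed. For uniform closure, use proline-free S392C/A527C, accepting distortion near residue 392. Evidence for these proportions is limited, so confirm them by three-dimensional cryo-EM classification.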